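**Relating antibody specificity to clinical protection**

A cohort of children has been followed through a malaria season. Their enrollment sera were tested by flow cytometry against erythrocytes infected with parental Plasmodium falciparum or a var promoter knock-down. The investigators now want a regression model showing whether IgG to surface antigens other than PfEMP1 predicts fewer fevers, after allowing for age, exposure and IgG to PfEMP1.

A model fitted straight away could credit other antigens with protection that belongs to PfEMP1. Suppression of the var genes seems to be incomplete, and around half of the binding to knock-down cells may still be directed at PfEMP1. Entering that signal as "other antibodies" mixes the two responses the model is supposed to separate.

Rebuild the predictors before fitting. Retest the sera on a matched SBP1 knockout, which fails to deliver PfEMP1 to the surface. Failing that, expose intact knock-down cells to 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, then inhibit, wash and stain beside mock-treated parental cells. Selectivity depends on concentration, since RIFINs reportedly withstand this treatment but are cut at 1 mg/mL.

After subtracting uninfected-cell and naive-serum backgrounds, call the parental signal P and the new baseline T. Enter P − T for PfEMP1 and T for all other targets together.

Residual PfEMP1 is an inference from limited evidence. Confirm that binding levels off over 0, 5 and 10 µg/mL, and do not rely on digestion for resistant variants, including some VAR2CSA types.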